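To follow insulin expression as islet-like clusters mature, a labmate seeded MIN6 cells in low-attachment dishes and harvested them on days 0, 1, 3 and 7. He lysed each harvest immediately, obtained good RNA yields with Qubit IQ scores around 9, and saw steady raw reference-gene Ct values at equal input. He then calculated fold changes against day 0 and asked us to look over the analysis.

Relying on IQ is common, and its flaw is that it can pass degraded RNA from RNase-rich material. Neonatal pig islets on days 0 and 1 carry acinar cells, so they need electrophoresis and are presumed degraded, with RNA integrity numbers around 2 to 3.

These clusters, however, are made from MIN6, a beta-cell line with no acinar tissue, and the steady reference Ct suggests no template loss. His analysis can stand, with day 0 as its baseline. He should report the IQ scores, noting that integrity was not confirmed electrophoretically.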